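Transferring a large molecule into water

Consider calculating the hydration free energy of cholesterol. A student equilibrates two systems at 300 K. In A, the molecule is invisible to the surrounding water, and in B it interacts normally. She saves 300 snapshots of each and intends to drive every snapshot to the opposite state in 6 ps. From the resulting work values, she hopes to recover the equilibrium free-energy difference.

Her accuracy depends largely on when the water moves aside. Linear soft-core coupling lets it linger until expulsion is abrupt and irreversible. Adding enveloping distribution sampling to the soft-core interactions supplies corrective feedback:

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E))].

Here β = 1/kT. Writing ΔU = U_B − U_A, state B's forces carry the weight λ/[λ + (1−λ)exp(sβ(ΔU−E))]. For negative s, this exceeds λ whenever intruding water lifts ΔU above E, so the cavity opens sooner.

To build the path, measure ΔU's mean μ and standard deviation σ at both ends, using the switching energy definitions and verifying that singular overlaps do not dominate. Move the target as E = (1−λ)μ_A + λμ_B, and begin with s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Vary λ linearly in both directions, accumulating work that includes the offset's change. The answer is the A-to-B Bennett acceptance ratio estimate plus E(1).

With well-chosen soft cores, expect errors to shrink by perhaps a couple of kJ/mol. Transfer between force fields is unproven, so confirm that (⟨W_forward⟩ + ⟨W_backward⟩)/2 falls relative to linear coupling.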